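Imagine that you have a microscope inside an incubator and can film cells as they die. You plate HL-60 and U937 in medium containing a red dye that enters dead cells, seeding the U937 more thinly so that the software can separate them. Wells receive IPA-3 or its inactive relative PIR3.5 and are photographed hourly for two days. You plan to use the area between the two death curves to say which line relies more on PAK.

That area has the meaning you want only if PIR3.5 mimics the side effects of IPA-3 and adds none. In HL-60, be prepared for the control to kill nearly everything at 20 μM while most IPA-3 cells survive. Nobody knows why, and the evidence comes from limited conditions, so film a pilot.

Give each line vehicle and both compounds at 5, 10 and 20 μM for the full two days. If the PIR3.5 curve climbs well above vehicle, display it and abandon the area calculation for that line. Does this show that IPA-3 acts off-target? It does not, because you have learned only about the other molecule. Mechanism requires an unrelated inhibitor or depletion that suppresses PAK comparably and reproduces the death.

Next, seed both lines alike, since thin cultures can accumulate more IPA-3 per cell. Even then, lines differ. Take dye-free sister wells to a cytometer after one hour, excite at 405 nm and collect at 450 nm. Subtract untreated from treated mean fluorescence, then divide by the cube of cell diameter to compare internal concentrations.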